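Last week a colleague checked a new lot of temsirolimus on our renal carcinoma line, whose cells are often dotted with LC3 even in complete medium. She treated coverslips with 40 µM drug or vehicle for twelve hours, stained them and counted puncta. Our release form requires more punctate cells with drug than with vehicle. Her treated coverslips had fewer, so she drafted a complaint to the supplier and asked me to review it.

The complaint should wait, because the form assumes a direction we never checked. Autophagy destroys LC3-II as well as making it. In cells already this busy, active drug can speed clearance more than formation, removing puncta within hours. She should run our trusted lot at the same dose and time, testing both lots and vehicle with and without chloroquine. If the trusted lot also lowers LC3, we should reset the limits from at least three reference runs. Her lot then passes if its fall is within range, chloroquine prevents that fall, and phospho-S6 disappears without chloroquine.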